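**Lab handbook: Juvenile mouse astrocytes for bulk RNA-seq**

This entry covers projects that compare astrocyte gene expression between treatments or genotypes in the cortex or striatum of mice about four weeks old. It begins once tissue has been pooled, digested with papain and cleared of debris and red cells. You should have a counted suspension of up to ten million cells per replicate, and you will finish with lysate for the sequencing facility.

The essential step is to remove O4-positive cells before ACSA-2 labelling. Direct selection can deliver only about 60% astrocytes, with oligodendroglia making up most of the balance. Some probably bind the beads themselves, so extra columns help little.

Use cold PBS with 0.5% BSA, incubate at 2–8°C and centrifuge at 300 × g for 10 minutes. Confirm volumes against your datasheets.

1. Block Fc receptors for 10 minutes to limit nonspecific binding.
2. Incubate with the recommended dose of anti-O4 beads for 15 minutes. Myelin removal beads may miss cells with little myelin, so do not assume they can substitute.
3. Wash away free beads, centrifuge and resuspend in 500 µL.
4. Apply to a rinsed MS column on the magnet and wash three times with 500 µL. **Save all the effluent, because it contains the astrocytes.**
5. Pellet these cells and incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Labelling any sooner would strand astrocytes on the first column.
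6. Wash, centrifuge, resuspend in 500 µL and load a fresh column. Wash three times, then elute in 1 mL off the magnet. Repeat on another column to clear unlabelled cells.
7. Set aside an aliquot, then pellet and lyse the rest. Striatum may need an ultra-low-input library even with five mice pooled.
8. Stain the aliquot for ACSA-2, O4 and viability in every region and group, since unequal contamination imitates differential expression. If O4-positive cells clearly exceed 5–10% of live singlets, titrate the beads or deplete twice.

Expect roughly 85% astrocytes. This figure is not well established, so begin each new age or region by comparing purity and yield in depleted and undepleted halves of one suspension. Omit depletion if O4-positive cells are already rare or if double-positive cells are your subject. Myelin and microglial transcripts remain possible carry-over unless in situ hybridization locates them within astrocytes.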